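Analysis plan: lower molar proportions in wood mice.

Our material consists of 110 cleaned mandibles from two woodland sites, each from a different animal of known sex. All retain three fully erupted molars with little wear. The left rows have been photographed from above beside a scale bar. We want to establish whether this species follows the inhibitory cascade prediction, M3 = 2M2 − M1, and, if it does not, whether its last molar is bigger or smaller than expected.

Length and area will be equal primary outcomes, analyzed on identical specimens. A single outcome could mislead, because widths and lengths can change differently along a row, giving the same third molars opposite departures from prediction. Area is the model's original variable, while length may be less genetically tied to body size. Neither is known to be superior. Evidence for reversal is limited, so we assume neither its presence nor its direction.

1. We will record replicate maximum mesiodistal lengths and buccolingual widths for every tooth, estimating area as their product. Irregular crowns will also be outlined, with length retained.

2. We will compare sexes and sites before pooling. A coefficient of variation above about 15% in a molar ratio will prompt a check for mixed samples.

3. For each measure, we will calculate every mouse's D = (M3 − 2M2 + M1)/M1 and bootstrap individuals to obtain a 95% interval for the mean. Positive values indicate a third molar above prediction.

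4. For each measure, we will fit a reduced major axis regression of M3/M1 on M2/M1, expecting slope 2 and intercept −1.

5. Because a sample can sit near that line without varying along it, we will test the following for both measures, allowing for measurement error, in groups with at least 40–50 complete rows:
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

6. We will state the direction for length and the direction for area side by side. The tooth will be called simply larger or smaller than predicted only if both intervals lie on the same side of zero. Failing that, each conclusion will name its measure, and we will inspect width ratios for shape differences before discussing development.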